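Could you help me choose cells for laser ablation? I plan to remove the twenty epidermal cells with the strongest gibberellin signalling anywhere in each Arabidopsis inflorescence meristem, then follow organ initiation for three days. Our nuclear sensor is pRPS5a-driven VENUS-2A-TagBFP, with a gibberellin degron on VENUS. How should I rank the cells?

Ranking by a ratio assumes that its resting value is the same for every candidate. Where signal and reference fall out of step, the ranking partly reflects that mismatch. Yeast repair assays meet this when a control plasmid yields too few colonies in a helicase mutant, probably because of its telomere repeats, and dividing by that count flatters repair.

Your reference is TagBFP, and your candidates differ in position. Low ratios mean strong signalling, so you could ablate stem cells that don't belong on the list.

That direction is a known quirk of this reporter: VENUS/TagBFP drops at the meristem centre even with no degron, and nobody knows why. First image a matched nondegradable line with identical settings. Align the meristems, divide each one's ratios by its peripheral median, and average matching positions across plants. Divide each sensor nucleus's ratio by that local baseline. This correction is unvalidated and assumes equal proportional bias in both lines, so keep both maps in view when choosing the twenty lowest corrected ratios.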